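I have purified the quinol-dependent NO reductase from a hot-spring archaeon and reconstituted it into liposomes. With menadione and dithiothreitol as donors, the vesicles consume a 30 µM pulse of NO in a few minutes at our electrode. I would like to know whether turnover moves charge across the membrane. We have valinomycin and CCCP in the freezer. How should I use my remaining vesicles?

Most people would add valinomycin, then CCCP, and look for acceleration. However, valinomycin can inhibit this kind of enzyme directly, hiding the acceleration even after CCCP arrives. That evidence comes from one enzyme, so check yours. Assay each ionophore against its solvent on detergent-solubilised protein, where no gradient forms. If CCCP is harmless, run fresh vesicles with and without 10 µM CCCP alone. Divide the uncoupled slope by the coupled slope at the same NO concentration, around 5–10 µM, because your starting concentration may preferentially suppress the uncoupled rate.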